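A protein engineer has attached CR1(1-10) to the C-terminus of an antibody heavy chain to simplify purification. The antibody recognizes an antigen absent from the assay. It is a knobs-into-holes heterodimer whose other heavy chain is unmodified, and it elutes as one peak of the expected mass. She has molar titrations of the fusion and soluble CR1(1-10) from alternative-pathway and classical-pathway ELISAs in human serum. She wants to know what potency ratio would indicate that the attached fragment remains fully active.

An inhibition curve arises as CR1 units bind C3b or C4b and shut down convertases. If each molecule carries n independent, fully active units, a protein concentration c supplies n × c units. Half-maximal inhibition then requires n × IC50(fusion) = IC50(monomer), so R = IC50(monomer) / IC50(fusion) = n.

Independence fails when two CR1(1-10) units share an antibody. Once one binds clustered C3b, its partner can probably engage a neighbor. Alternative-pathway R then reaches roughly 6 to 12 while classical R stays near two, and each pathway needs its own expectation.

Here the second heavy chain is unmodified, so n = 1 and there is no tethered partner. The antibody also has nothing to target in the well. Ordinary domain counting therefore applies, and she should expect R near one in both pathways.

She can fit the curves as usual, divide the same-plate molar IC50 values at matched serum dilution, and compare each ratio with one, allowing for replicate scatter. A reproducibly lower value would suggest hindrance by the antibody, inactive protein or concentration error.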